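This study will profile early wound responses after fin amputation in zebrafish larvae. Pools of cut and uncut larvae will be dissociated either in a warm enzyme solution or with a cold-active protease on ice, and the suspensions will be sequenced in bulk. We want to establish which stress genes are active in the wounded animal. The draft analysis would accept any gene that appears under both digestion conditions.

We should add immediately homogenized cut and uncut larvae, and judge every candidate against them. Warm digestion induces stress genes in larvae, and heat shock transcription continues on ice, probably provoked by that digestion as well. The draft rule could thus accept a shared response to preparation.

We will also mark new RNA with 4-thiouridine (4sU):

1. Prepare replicated warm and cold dissociations of each group, with and without 10 mM 4sU in the buffers. Label in the dark for at least 30 minutes, avoiding long incubations at this dose.
2. Label intact siblings for the same duration, then homogenize them at once.
3. Alkylate extracted RNA for 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate. Quench with 20 to 40 mM DTT, and sequence.
4. Count T-to-C conversions with base quality of at least 20. Remove false calls by masking positions with over 25% mismatches or fewer than ten reads.
5. Calculate each gene's labeling rate as the fraction of unmasked T positions read as C. Before accepting a negative, confirm that other genes are labeled above the background without 4sU.
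6. Flag genes labeled more strongly than in intact siblings. Try removing their labeled molecules, and see whether expression approaches the intact level.

Should heat shock genes be labeled on ice, the report can safely say that they were transcribed during cold digestion. Calling genes unique to that preparation "induced by low temperature" would go too far, since the enzyme differs too.

We will report as wound responses the genes that rise after amputation in homogenized larvae, and retain a digestion protocol if labeling works and our candidates stay at intact levels.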